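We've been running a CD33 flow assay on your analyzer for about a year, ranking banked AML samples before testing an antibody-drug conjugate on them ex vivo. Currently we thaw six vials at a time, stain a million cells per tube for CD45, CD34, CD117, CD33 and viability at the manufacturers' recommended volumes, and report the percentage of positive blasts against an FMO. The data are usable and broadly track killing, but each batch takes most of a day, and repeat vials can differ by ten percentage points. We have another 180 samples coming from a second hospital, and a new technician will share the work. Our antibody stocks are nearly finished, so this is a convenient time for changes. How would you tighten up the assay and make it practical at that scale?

I'd rank samples by CD33 antibodies bound per blast, keeping percent positive as a secondary readout. CD33 is often a continuum, so small gate shifts can produce your ten-point differences.

1. Titrate the new antibodies, making sure CD33 is saturating, and buy single lots for the whole study. Use a 1:1 PE conjugate with PE quantitation beads, ideally against the domain your ADC binds. Check this before ordering, because splicing can remove CD33's V domain, to a degree that varies between patients, so a mismatched clone could misrank samples. If you can't match it, recheck samples that stain low but are killed well using your ADC's own antibody, fluorescently labeled.
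2. Standardize thawing with warm medium, DNase and a fixed time to staining. Flag samples below about 70% viability.
3. Stain 200,000 cells per well in 96-well plates, using Fc block and a master mix, for 30 minutes at 4°C. Two staggered thaws of six make this about 15 runs.
4. Keep the FMO, collect at least 10,000 live blasts, and use fixed settings, daily bead QC and one gating template. Gate on CD45 and side scatter first, since some blasts lack CD34.
5. Include an aliquot of one reference sample in every run, aiming for a CV below 15%.

Before the old antibodies run out, test about ten samples with known killing both ways, split between both operators. If calibrated intensity tracks killing less well, keep percent positive with the new controls. Mix hospitals within runs where possible, so site differences aren't confused with batch effects.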